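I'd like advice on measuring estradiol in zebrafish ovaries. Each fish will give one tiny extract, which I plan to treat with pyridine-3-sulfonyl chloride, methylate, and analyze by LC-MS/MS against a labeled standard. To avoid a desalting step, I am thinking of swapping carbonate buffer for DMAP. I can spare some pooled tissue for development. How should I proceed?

Try quinuclidine instead. On estradiol standards, your swap forfeits over half the signal (about a third with dansyl chloride), whereas quinuclidine roughly matches carbonate. DMAP is slightly better with the aryl fluoride MPDNP-F, but that is a different reaction. Since your reagent's performance with quinuclidine is established for standards, check it in ovary extract.

Dry equal portions of the pool. To one set, add 20 µL each of sulfonyl chloride (2 mg/mL) and quinuclidine (1 mg/mL) in acetonitrile, heat for 15 minutes at 60 °C, and evaporate. Methylate with 500 µL of 20% (v/v) methyl iodide in acetonitrile at 80 °C for 30 minutes. Dry under nitrogen at 40 °C, dissolve in 40 µL of mobile phase, and inject 10 µL.

Prepare the other set with carbonate and compare absolute areas, because the labeled standard masks losses. For a shortfall, try extra base or longer heating, then test for suppression by post-column infusion. Commit the individual fish to quinuclidine once the areas are comparable.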